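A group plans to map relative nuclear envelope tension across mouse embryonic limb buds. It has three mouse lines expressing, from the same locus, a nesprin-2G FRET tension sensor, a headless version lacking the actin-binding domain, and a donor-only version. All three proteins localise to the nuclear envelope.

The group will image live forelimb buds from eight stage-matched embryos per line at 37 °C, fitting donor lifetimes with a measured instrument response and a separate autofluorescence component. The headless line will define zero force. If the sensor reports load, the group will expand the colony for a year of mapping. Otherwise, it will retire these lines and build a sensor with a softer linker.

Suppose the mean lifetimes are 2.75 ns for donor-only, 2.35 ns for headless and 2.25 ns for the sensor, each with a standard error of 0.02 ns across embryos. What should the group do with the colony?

Tension separates the fluorophores, reduces energy transfer and lengthens the donor lifetime. A loaded sensor should therefore lie between the headless value of 2.35 ns and the donor-only value of 2.75 ns, while an unloaded one should match headless. At 2.25 ns, this sensor does neither. Its apparent transfer efficiency is about 18%, against 15% for the construct meant to define zero force.

Chance is an unlikely explanation, since the 0.10 ns gap is about three and a half times its standard error of 0.028 ns. Instrument response and autofluorescence are accounted for, stage and temperature are matched, and all three proteins reach the envelope. Compression could conceivably raise transfer, but that interpretation requires the constructs to agree when unloaded, which has not been shown.

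There are good reasons why they might disagree. A shared locus does not guarantee equal protein turnover or packing. Each lifetime pools donors beside a working acceptor with donors whose acceptor is immature or dark, so faster turnover of the headless protein could lengthen its lifetime. Alternatively, actin binding could cluster the sensor and add transfer between neighbouring molecules. Neither effect requires any force on the linker.

Such an offset undermines both proposed decisions. If the sensor's true unloaded lifetime were 2.10 ns, it would already be reporting a useful 0.15 ns of load, and retirement would discard a working tool. If it were 2.25 ns, a year of mapping might chart only packing or maturation. These means cannot distinguish the cases, and a softer linker could inherit the same faulty reference.

The group should keep the colony at its present size and image the same sensor buds before and after acutely disrupting actin with latrunculin, treating headless buds identically. A prompt shortening confined to the sensor would support load reporting and justify expansion, particularly since dispersing clusters should lengthen the lifetime. No shortening despite effective disruption would favour rebuilding. The present zero is very probably unreliable, but whether the sensor works remains open.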